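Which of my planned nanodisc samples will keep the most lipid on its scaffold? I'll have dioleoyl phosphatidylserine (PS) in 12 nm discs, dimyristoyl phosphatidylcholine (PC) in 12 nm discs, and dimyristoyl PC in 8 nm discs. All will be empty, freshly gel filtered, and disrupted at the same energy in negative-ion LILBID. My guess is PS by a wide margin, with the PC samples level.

Best answer. Your guess sorts the samples by the chemistry of the guest and ignores the holder. When a holder contacts mainly a molecule's nonpolar region, adding polar groups elsewhere may do little. Scaffolds do lie along the lipid tails, although that is only a suggested explanation here. You would overrate PS and might dismiss a real difference between the PC samples as a bad preparation.

Expect both 12 nm samples near twenty lipids per monomer, and the 8 nm sample four or five lower. Charged, hydrogen-bonding headgroups bring no increase, and PC stays high with either dimyristoyl or dioleoyl chains. Smaller scaffolds do retain less. Estimate each count from the extra half-height width on a mass scale, using the matching bare scaffold, and call differences of one or two ties unless replicates separate them.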